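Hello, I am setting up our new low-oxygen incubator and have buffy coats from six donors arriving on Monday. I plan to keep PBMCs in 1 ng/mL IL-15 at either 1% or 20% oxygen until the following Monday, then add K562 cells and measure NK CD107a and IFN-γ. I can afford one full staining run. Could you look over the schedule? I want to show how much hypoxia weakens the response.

The usual approach is to culture for a week so that suppression builds up, but your control changes during that week too. Well-oxygenated NK cells divide and make less IFN-γ, whereas hypoxic cells barely divide and keep their output. Next Monday you would probably see similar CD107a in both arms and more IFN-γ in hypoxia.

Move your staining run to Thursday, which is day 3, and keep the PBMCs whole, since enrichment largely hides the effect against K562. Add a division dye at seeding. Challenge for five hours without changing either culture's oxygen level.

For each donor, subtract the unstimulated percentage of positive NK cells from the stimulated percentage, then divide the 1% result by the 20% result. Expect values below 1, and show both arms beside them.

Use any cells left on day 7 to measure K562 death, which should still reveal impairment. This timing rests on limited evidence, so try a small panel on both days in two or three donors to check it in your incubator.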